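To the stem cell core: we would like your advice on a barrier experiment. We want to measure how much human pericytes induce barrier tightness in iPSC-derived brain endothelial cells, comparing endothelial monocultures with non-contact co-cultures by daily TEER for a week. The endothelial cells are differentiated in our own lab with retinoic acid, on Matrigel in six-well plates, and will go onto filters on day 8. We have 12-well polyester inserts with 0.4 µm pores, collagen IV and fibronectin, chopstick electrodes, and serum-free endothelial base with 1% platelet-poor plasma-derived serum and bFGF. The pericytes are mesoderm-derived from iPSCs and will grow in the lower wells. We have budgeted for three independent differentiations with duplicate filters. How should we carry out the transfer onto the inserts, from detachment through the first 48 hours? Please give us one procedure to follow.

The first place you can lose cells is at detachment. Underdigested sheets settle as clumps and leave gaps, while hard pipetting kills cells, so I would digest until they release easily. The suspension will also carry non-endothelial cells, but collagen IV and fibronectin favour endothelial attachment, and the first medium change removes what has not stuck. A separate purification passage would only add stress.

Even one transfer is stressful, though, and your readout cannot say why two groups differ. A doubling could mean that pericytes tightened a healthy sheet or that they helped a struggling one recover. Nothing in your description warns that the sheet will struggle. That has been observed experimentally in these cells: freshly dissociated ones spread better with a day of ROCK inhibitor, and without it their TEER can be about halved despite normal junction staining. Pericytes can recover that deficit, which would inflate your estimate of induction.

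I would therefore include the inhibitor in both groups. Coat the inserts and a blank overnight with 50 µg/ml collagen IV and 25 µg/ml fibronectin. On day 8, detach with Accutase for about 20 minutes, spin gently, and resuspend as one pool in your complete endothelial medium with 10 µM Y-27632. Seed one million viable cells per cm² in 0.5 ml, with 1.5 ml below and no pericytes yet. At 24 hours, change both compartments to endothelial medium without inhibitor and move the inserts over pericytes or empty wells. Read TEER then and at 48 hours on a warming plate.

The evidence covers few lines, so plate extra filters without inhibitor in both groups once. A pericyte benefit confined to those indicates rescue.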